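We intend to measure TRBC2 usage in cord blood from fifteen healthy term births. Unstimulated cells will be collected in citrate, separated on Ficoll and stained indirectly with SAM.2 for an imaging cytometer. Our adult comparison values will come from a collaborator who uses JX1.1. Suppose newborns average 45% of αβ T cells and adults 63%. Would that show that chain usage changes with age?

Best answer: Each age group has its own measuring reagent. Whenever groups are scored with different probes, the one given the fainter probe can appear to have fewer positives, simply because more of them blend into background.

Your newborns get the clone that can undercount. With indirect staining, SAM.2 can fall short of JX1.1 by your entire supposed difference, so you might describe an antibody effect as immune development. Results from different labs don't all agree, and I can only suspect it for cord cells on an imager. Converting to a share of single positives would leave the comparison biased.

To settle it, put several cord and healthy adult samples through one protocol, pairing each clone with conjugated anti-TRBC1 (JOVI.1). Among live CD3+TCRγδ− singlets, nearly everything should fall into two separate clusters, with the TRBC2+ percentage within a few points of the TRBC1-negative percentage. Use a pair that passes for both groups, with all αβ T cells as denominator. Failing that, infer TRBC2 from TRBC1-negative cells, but only in healthy, resting samples showing two clean peaks.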